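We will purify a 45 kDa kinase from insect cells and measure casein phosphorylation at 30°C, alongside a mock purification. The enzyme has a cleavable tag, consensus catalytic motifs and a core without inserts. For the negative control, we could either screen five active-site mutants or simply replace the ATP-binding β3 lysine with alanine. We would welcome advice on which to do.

Contaminating insect kinases are the obvious concern, but your mock purification will reveal those.

I paused longer over letting one substitution represent zero activity. A small change can leave a protein partly working, which raises the baseline and makes real effects look weak. For that to be a serious prospect here, there would have to be some reason to think that this enzyme tolerates losing its lysine. A divergent DYRK, with unusual motifs or large core inserts, can keep about half its activity after this change, even while acting as a dominant negative, so its control must be chosen by assaying a panel.

Your kinase has consensus motifs and an uninterrupted core, and near-background activity is the reasonable expectation for its lysine mutant. Take the second option. Make that one mutant and assay it beside wild type at equal enzyme amounts, with the mock as planned.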